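Concentrated glycerol speeds up cysteamine oxidation by purified mouse cysteamine dioxygenase (ADO), even though it thickens the solution. The effect grows with dose. In 55% glycerol, turnover is about sevenfold faster well below KM and about 2.5-fold faster at saturation, so plain buffer sacrifices most of the attainable activity. Treating glycerol as inert also distorts comparisons. Be alert whenever it serves as a stabilizer, glassing agent or thickener, especially if you compare glycerol-rich spectroscopy samples with assays in plain buffer.

1. For high cysteamine turnover with this enzyme, use 55% (v/v) glycerol in 20 mM HEPES and 50 mM NaCl at pH 8 and 25 °C. Catalytic efficiency changes little at 5%, roughly doubles at 25%, and rises about fivefold at 40%. Test before going above 55%.

2. Do not substitute sucrose, PEG-200 or bovine serum albumin, which all inhibit. Viscosity alone does not explain the activation. Glycerol increases the share of ferrous enzyme that binds cysteamine together with the oxygen mimic nitric oxide, in step with activity. One possible explanation is that glycerol sits near the iron and pushes cysteamine to bind productively through both sulfur and nitrogen. Alternatively, it could act as a cosolvent that stabilizes a binding-ready form of the enzyme.

3. Check the response under your own conditions. Measure initial product formation in triplicate at 0% glycerol, your usual percentage and 55%, with enzyme-free blanks and glycerol-matched standards. For the product hypotaurine, capillary electrophoresis coupled to mass spectrometry is workable.

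4. Match and report glycerol content whenever you compare rates or spectra, counting what comes in with the enzyme stock.

5. Judge activation from the working ferrous enzyme. The electron paramagnetic resonance signal of the inactive ferric cysteamine complex stays unchanged at glycerol levels that speed catalysis.

The activation is established for this enzyme with cysteamine. Peptides with an N-terminal cysteine possibly gain little, since the RGS5 peptide already forms most of its nitric oxide complex without glycerol. For other substrates, ADO from other species or other enzymes, run the check before assuming that glycerol is either helpful or inert. If the rate rises beyond the scatter and you want maximum activity, use the best level. Otherwise, do not add glycerol as an activator, and in either case hold it constant across comparisons.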